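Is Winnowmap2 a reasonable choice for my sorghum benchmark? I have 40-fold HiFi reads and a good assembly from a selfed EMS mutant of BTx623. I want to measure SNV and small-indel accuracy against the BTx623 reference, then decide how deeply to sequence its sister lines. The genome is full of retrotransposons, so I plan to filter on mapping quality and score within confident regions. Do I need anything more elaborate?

A read can be placed correctly only if the reference contains the sequence it came from. When a plant carries a lot of sequence that its reference lacks, those reads can land on related repeats with high mapping quality, producing false variants even inside confident regions. That is the setting in which to expect lower F1 from Winnowmap2 than from minimap2, and to investigate by filtering simulated reads according to origin.

Your mutant comes from BTx623, which is also your reference. EMS mostly causes point mutations, so your reads have proper places to align, however many retrotransposons they contain. Your plan is sound, and you can proceed normally.

1. Align the mutant assembly to the reference with minimap2's asm5 preset. Use the one-to-one regions as your confident set and the differences within them as truth. Check those variants against read k-mers, because assembly errors matter when real mutations are few.
2. Subsample the reads to several depths, such as 10-fold, 20-fold and 30-fold, and keep the full set too. Align each with Winnowmap2 and apply your usual mapping-quality filter.
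3. Run GATK HaplotypeCaller with ploidy 2. Drop calls whose quality by depth is under 2, raising that cutoff to 5 for single-base indels.
4. Within the confident set, calculate precision P, recall R and F1 = 2PR/(P+R) separately for SNVs and indels. Score finding the allele separately from getting its genotype right.
5. Look over the remaining errors. Detected alleles with incorrect genotypes reflect uncertain dosage, while isolated heterozygous indels that accumulate with coverage point toward sequencing artifacts.
6. Sequence the sister lines at the lowest depth that meets your precision and recall targets. Report how much of the genome you scored, since your accuracy estimates apply only there.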